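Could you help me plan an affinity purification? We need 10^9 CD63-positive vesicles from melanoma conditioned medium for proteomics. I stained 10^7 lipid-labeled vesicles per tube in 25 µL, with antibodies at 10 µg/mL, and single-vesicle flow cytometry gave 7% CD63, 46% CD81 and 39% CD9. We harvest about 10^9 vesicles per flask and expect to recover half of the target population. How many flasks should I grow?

Your figures imply 29 flasks, but verify the 7% first. At that vesicle number, a 25 µL stain can report roughly a quarter of the CD63 positivity obtained in 100 µL. Healthy CD81 and CD9 values offer no reassurance, because those markers can be unaffected. Simply doubling the antibody may also change little.

1. Restain one preparation in 25 and 100 µL, using both 2.5 × 10^6 and 10^7 vesicles, across 2.5–20 µg/mL antibody. Incubate for 45 minutes at room temperature, mixing in the dark. Test any other marker you will report separately.
2. Remove free antibody with a 300 kDa filter, and gate against an isotype at each concentration.
3. Take the positive fraction from a condition that more volume, more antibody and lower input all fail to raise.
4. Calculate flasks as target number divided by (vesicles per flask × positive fraction × recovery).

A fourfold correction would mean about eight flasks, but use your measured value, since the evidence covers only one line and one CD63 antibody. Even 100 µL may leave some vesicles unlabeled. These conditions aren't established for bead capture, so check purification recovery separately.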